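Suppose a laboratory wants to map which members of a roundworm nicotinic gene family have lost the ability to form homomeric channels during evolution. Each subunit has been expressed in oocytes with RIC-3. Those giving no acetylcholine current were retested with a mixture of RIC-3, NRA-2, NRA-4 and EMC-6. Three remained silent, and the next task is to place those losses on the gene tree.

Retest each silent subunit with RIC-3 plus one helper at a time before scoring any loss. Current equals surface channel number times open probability times single-channel current. Channel number depends on translation and assembly, which extra helpers may assist, overload or disrupt. Pooled current therefore need not reach the current of the pool's best member, and zero for the pool cannot imply zero for each. It follows that even NRA-2 and NRA-4 need separate groups, and that a combination is justified only when it exceeds the best single addition. The mechanism is unsettled, so verify rescues in fresh oocytes before mapping.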